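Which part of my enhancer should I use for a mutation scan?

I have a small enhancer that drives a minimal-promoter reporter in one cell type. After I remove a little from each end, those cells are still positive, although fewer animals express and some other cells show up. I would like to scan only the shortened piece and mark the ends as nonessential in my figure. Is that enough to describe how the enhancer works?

The new cells are the clue that your shortened piece behaves differently from the enhancer. Compact elements can mix activation with repression, and trimming may expose a broad activity that happens to include your target.

It also tells you only what happens when the ends are absent. If you replace them with other DNA of equal length, the untouched core may express nowhere. The two edits produce different spacing and junctions, so "works alone" does not justify "ends nonessential."

Here is what I would do.

1. Choose as your baseline the smallest fragment that is still specific. Leave some sequence outside the conserved block, because strict alignments can overlook working edges.

2. Count target cells and other cell groups separately for each truncation. Flip the shortened piece too, as its target expression may depend on orientation.

3. Most importantly, build three flank deletions (left, right and both) and three corresponding substitutions that preserve length. Compare all six with the baseline.

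4. Divide the core and scan it in blocks. Watch for gains as well as losses, since one part may restrain another.

5. Put the interesting mutations back into the baseline fragment. State in your figure which background supports each claim of necessity or sufficiency.

6. Follow up any conflict with different replacement DNA and native truncations of in-between lengths. A longer piece can be silent while a shorter one works. It is tempting to blame an accidental repressor site, but that becomes less plausible when two nonoverlapping replacements each abolish expression. Check several independent lines that carry a transformation marker, with the intact baseline beside them.

This caution rests on limited reporter evidence, so your ends may prove changeable, and the native gene may behave differently again. I would worry less if your short piece had kept both its strength and its specificity, but it has kept neither.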